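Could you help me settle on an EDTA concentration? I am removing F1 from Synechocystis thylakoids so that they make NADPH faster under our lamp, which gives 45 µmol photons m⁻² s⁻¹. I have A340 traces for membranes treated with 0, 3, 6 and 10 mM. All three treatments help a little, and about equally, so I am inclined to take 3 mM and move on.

Don't choose yet. EDTA removes the phycobilisome antennae along with F1, so in dim light, poorer light capture cancels much of the uncoupling gain and flattens your curve.

Strip at 10 mM, then wash twice into buffer with 10 mM MgCl₂. Give both stripped and untreated membranes purified phycobilisomes, about 18 µg phycocyanin and 9 µg allophycocyanin per 5 µg chlorophyll. Incubate for 20 minutes in darkness, pellet and assay. Expect roughly double the control rate, where stripping alone adds about a third. Your 3 mM might suffice, but judge that after reconstitution.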